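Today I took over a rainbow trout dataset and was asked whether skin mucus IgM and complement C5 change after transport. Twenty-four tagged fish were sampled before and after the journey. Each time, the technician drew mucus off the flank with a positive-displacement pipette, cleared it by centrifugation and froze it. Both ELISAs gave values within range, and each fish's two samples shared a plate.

My first thought is whether collection could have stripped out either protein. That happens when mucus is soaked into something like cotton, gauze or a wipe, since each can trap different proteins, and I would then compare materials against unabsorbed mucus for each target. But this mucus was pipetted directly, so there is no absorbent to evaluate. I'll proceed normally, calculating each fish's log after-to-before ratio for IgM and for C5, running a paired analysis on each protein, and reporting the fold changes with their confidence intervals.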